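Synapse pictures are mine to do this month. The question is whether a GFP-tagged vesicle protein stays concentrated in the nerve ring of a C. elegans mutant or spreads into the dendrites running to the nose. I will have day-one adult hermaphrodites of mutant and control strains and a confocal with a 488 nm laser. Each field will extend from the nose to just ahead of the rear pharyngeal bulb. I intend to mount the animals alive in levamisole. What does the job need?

The usual worry with green images of adult worms is the intestine. Its granules fluoresce by themselves and can hide a reporter or pass for puncta. In day-one adult C. elegans hermaphrodites, a brief fixation in 95°C water removes most of that visible background at 488 and 561 nm. It also dims or disorganizes some reporters, so anyone using it must compare live and fixed animals first.

Does any of that touch my pictures? The intestine begins behind the pharynx, and my field stops ahead of the rear bulb. Neither the nerve ring nor these dendrites overlap it. There is no gut background here to remove, so heating would put my protein's distribution at risk for no gain. I don't need a fixation trial.

My steps are the ordinary ones:

1. I will grow both strains side by side and pick them on the first day of adulthood, so that age does not differ between genotypes.
2. I will immobilize them in 3 mM levamisole, lay them on grooved 10% agar pads and seal the coverslips with beeswax.
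3. I will set laser power and gain so that the brightest nerve ring does not saturate, then leave both alone.
4. I will take a stack through each head soon after mounting, alternating strains during the session.
5. With the file names coded, I will outline the nerve ring and a fixed length of dendrite, subtract the nearby background from each, and divide dendrite intensity by nerve ring intensity.
6. I will compare that ratio between strains, counting each worm once, and display example images on the same brightness scale.

A higher ratio in the mutant would indicate a shift toward the dendrites. I am booking the confocal and imaging the worms alive, as planned.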